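A microscopist examining an ageing fly might reasonably take long nerve branches to mean healthy connections with muscle. However, the usual stain marks membrane with or without working synapses. In mutants that fly poorly, branches often persist or grow while their terminals lose synaptic proteins.

A biochemist can be misled by a thawed protein sample whose light scattering holds steady. A small dose of additive may merely have stopped existing clumps from growing, leaving almost no protein soluble. In each case, a reassuring observation asks less of the system than success does.

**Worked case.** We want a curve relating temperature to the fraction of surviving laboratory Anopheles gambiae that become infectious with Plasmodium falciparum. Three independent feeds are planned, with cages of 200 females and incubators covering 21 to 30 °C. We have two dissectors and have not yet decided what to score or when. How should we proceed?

The convenient score is the midgut oocyst, which appears early and seems to sum up the losses suffered by the delicate first stages. Yet it resembles the intact branch or the steady trace, since it can look normal without delivering anything. A curve built on it would stand too high wherever later development fails, and would misrepresent the climates suitable for transmission.

For this parasite, the warm end is such a place. Heat damage extends beyond establishment, so that the proportion of oocyst carriers ever acquiring gland sporozoites sinks from nearly 100% at moderate temperatures to roughly 14% at 30 °C. The steep decline starts above 28 °C, though data at the extreme are few.

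Score both stages, using one-degree spacing from 27 to 30 °C. After counting oocysts, dissect 10–60 mosquitoes daily at each temperature until gland prevalence is level. Model it as O × C × F(t): oocyst prevalence, conversion, and the fraction of successful infections mature by day t. Give C its own temperature curve, and check it against the gland plateau divided by O.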